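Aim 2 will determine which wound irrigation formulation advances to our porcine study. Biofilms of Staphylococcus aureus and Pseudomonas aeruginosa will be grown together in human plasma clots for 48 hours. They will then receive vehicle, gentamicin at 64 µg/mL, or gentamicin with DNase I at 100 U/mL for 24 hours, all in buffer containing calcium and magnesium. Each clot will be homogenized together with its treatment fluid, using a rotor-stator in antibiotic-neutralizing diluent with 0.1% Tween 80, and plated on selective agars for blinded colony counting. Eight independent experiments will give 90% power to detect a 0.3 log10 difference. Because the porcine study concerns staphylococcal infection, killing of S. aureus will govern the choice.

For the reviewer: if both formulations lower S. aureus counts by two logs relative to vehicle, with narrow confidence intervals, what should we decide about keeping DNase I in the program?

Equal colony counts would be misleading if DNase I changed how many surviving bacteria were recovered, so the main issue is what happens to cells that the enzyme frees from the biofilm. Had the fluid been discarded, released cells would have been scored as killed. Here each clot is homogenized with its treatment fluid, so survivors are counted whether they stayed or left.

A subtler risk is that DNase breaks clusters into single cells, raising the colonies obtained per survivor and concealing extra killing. Would that require an unlikely coincidence? Breaking up clusters is one of the ways the enzyme should expose cells to gentamicin, so the two effects could well occur together and push the count in opposite directions. A third as many survivors, spread among clumps a third the size, would give the same number of colonies. Homogenizing with Tween might even out the clumping, but small staphylococcal aggregates could withstand it, and nothing here measures whether they do. Narrow confidence intervals would bound the difference in colonies while leaving the difference in living cells uncertain.

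Because killing of S. aureus governs the choice, matching two log reductions would not justify dropping DNase I, nor would they prove a hidden benefit. I recommend retaining it until the applicants have checked cluster sizes by microscopy in the suspensions they plate, and run DNase without gentamicin to see how it shifts counts by itself. If dispersion proves comparable and the counts still match, gentamicin alone should go forward.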